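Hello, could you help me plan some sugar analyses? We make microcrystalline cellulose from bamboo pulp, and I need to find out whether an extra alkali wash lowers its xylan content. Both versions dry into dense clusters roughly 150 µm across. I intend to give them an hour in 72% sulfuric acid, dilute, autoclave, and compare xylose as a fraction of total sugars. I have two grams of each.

Ball-mill both products, dry them, and allow four hours in the acid at room temperature before diluting. Clusters like yours may survive a one-hour swell, withholding glucose and exaggerating xylan's share.

This timing is provisional for bamboo, so include one-hour tubes and an easily hydrolysed cellulose. A glucose gain without loss of xylose or mannose favours four hours, while declining xylose means degradation.

Compare the washes by xylan per weighed dry mass. If the polymers still total several percent below 100, test for lignin and extractives and state what remains unexplained.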